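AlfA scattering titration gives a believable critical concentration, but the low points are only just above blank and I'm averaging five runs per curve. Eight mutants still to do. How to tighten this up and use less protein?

Drop the points near the blank, since the critical concentration comes from extrapolating the rising line. Use five concentrations from about 1.5 to 5 times the threshold, in duplicate, and fit them together for the x-intercept and its confidence interval.

To save protein, use a 50 to 100 µL cuvette and dilute one assembled sample stepwise with ATP buffer. Check on wild type that this matches separate reactions, as ATP depletion or slow disassembly would shift the intercept.

For less noise, spin the stock, filter the buffer, leave the cuvette seated and take the median of 30 seconds at each plateau. Keep salt identical, because AlfA bundling depends on it. For mutants that scatter poorly, pellet the filaments and measure the supernatant instead.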